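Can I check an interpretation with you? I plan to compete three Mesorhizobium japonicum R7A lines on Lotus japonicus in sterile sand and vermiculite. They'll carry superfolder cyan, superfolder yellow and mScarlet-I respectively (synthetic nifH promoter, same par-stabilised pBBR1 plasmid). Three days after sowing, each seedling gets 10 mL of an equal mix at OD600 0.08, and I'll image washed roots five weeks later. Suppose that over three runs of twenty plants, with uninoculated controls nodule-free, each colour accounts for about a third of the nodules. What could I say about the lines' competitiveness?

Five weeks without antibiotic selection makes plasmid retention the first thing I would consider, since a line that lost its marker would be undercounted. However, the par locus is there to limit that loss, and all three lines share the same backbone and host. The nifH promoter also confines strong expression mainly to nodules, so the fluorophores impose little burden while the bacteria compete to infect. Unequal loss is therefore unlikely to be hiding a real difference.

With equal inputs, clean controls and roughly equal shares across sixty plants, you can say that the lines are about equally competitive for nodulation under these conditions, with no detectable advantage from any marker.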